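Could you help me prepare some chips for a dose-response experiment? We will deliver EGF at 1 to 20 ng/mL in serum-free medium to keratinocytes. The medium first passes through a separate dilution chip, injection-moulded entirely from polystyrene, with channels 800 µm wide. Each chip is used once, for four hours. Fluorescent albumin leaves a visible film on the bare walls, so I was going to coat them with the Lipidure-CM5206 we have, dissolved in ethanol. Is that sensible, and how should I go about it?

Yes, go ahead with ethanol. The time to distrust that solvent is when the walls are PDMS. There, an ethanol-applied coat can leave protein adsorption almost unchanged, probably because the rubber has to swell before it can trap the polymer chains, and a chloroform-rich mixture is used instead. Your chip is polystyrene, on which this phosphorylcholine polymer is routinely applied from ethanol and forms a film without any swelling step. Chloroform would attack the plastic and ruin the channels.

1. Make a 0.5 wt% solution. The polymer mass is the solvent mass multiplied by 0.005/0.995, so 10 mL of absolute ethanol, weighing 7.89 g, takes about 40 mg. Mix until it has dissolved completely.
2. Pass the solution through an ethanol-compatible sterile filter, and work aseptically with clean, sterile chips.
3. Fill the channels without bubbles, so that every wall is wetted, and then drain them. Try a spare chip first to confirm that its seal holds.
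4. Blow out any pools with filtered air and let the chips dry completely. Overnight is a convenient starting point.
5. Rinse with sterile buffer before connecting the culture chamber. Keep the coating solution out of that chamber, because keratinocytes will attach poorly to coated surfaces.
6. Run your fluorescent albumin through one coated chip and one bare chip for four hours. Rinse both and image them at the same settings, using a chip that has seen no label as the background.
7. Calculate (coated − background)/(bare − background). A value well below one shows that the film is doing its job.

Albumin is only a stand-in for EGF, so also compare inlet and outlet concentrations with 1 ng/mL EGF fed to every inlet. Fractional losses tend to be greatest at the lowest dose. If recovery is good, run the experiment as planned.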